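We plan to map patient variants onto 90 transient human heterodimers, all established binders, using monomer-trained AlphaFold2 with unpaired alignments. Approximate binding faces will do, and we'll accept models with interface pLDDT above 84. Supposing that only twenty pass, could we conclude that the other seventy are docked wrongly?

You would be treating a predictor's doubt as proof of error, when rough answers are useful to you. Self-assessment can recognise excellent work yet give similar marks to the roughly right and the wrong. Your seventy could therefore include usable poses, and you would lose their variants.

Interface energy can make this distinction better than interface pLDDT or pTM, probably because wrongly docked chains often barely touch. Relax all ninety with Rosetta FastRelax, constraining backbone and side chains to their starting coordinates, with ramping off. Run InterfaceAnalyzer with REF15, and treat cross-interface energies of about −16 Rosetta units or lower as probably correct, even where confidence is middling. Other labs' results are mixed, so test both scores and their cutoffs on similar solved complexes before writing off any of the seventy.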